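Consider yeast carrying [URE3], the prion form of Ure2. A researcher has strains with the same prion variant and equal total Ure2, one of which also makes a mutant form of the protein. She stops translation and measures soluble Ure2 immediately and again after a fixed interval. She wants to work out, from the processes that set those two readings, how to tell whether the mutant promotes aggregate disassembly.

Without synthesis, and neglecting degradation, soluble protein S obeys dS/dt = release − k × ends × S, where k is the conversion rate constant. Integrating gives

R = after/before = 1 + (amount released − amount captured)/starting S.

When capture dominates, wild-type R lies below 1, so extra release can raise R without exceeding 1. Therefore, test mutant R against wild-type R. Reduced capture also raises R, so require that inhibiting Hsp104 with 3 mM guanidine hydrochloride restores the decline. This reasoning comes from Sup35, so verify Ure2's own baseline and inhibitor response.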